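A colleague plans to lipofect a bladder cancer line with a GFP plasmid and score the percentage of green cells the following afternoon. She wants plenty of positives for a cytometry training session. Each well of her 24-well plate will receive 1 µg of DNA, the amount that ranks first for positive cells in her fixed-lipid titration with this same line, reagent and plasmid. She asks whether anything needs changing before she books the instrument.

The DNA amount deserves a glance, because a standard dose can reduce the positive fraction in cells that react strongly to foreign DNA. That happens in PC-3 cells with Lipofectamine LTX and an EF1α-GFP plasmid, where a tenth as much DNA with unchanged lipid works better. For another system, the way to find out is to vary the DNA at constant lipid. Her titration already answers that question for her own materials, and it favors the standard amount. She should book the instrument and use 1 µg as planned.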